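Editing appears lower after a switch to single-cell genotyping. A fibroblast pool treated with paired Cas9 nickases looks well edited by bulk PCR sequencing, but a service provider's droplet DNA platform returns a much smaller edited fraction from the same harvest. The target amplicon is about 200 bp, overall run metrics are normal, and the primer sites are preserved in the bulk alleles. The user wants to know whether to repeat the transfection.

**Likely cause:** The droplet assay may be overlooking deletions larger than about 40 bp. Checking primer sites cannot exclude this. Shortened products may be recovered too weakly to meet typical calling requirements of ten reads and a 20% allele fraction.

**Diagnosis:** Recalculate bulk editing with deletions over 40 bp counted as unedited. For instance, 66% total editing with 24% of all reads in that class becomes 42%. A droplet result near the recalculated value points toward a detection problem. Confirm it by plotting indel lengths from both assays and looking for a gap confined to long deletions, especially those leaving under roughly 170 bp. Then search the raw reads, including those from uncalled and shallow cells, for the deletion junctions. Plentiful junctions suggest failed calling, while scarce ones suggest loss from the library.

**Action:** Hold off on transfecting again. Plan further runs around the small-indel figure until the amplicon is validated, and treat its zygosity calls with caution. Consider a longer amplicon whose reads still reach the cut. That remedy is unproven and the size limits are tentative, so verify recovery against bulk.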